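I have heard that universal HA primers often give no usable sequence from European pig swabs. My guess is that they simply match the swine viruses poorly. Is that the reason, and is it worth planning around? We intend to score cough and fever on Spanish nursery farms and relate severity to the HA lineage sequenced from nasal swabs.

Yes, plan around it. The failure is real for at least one universal set, which loses most swabs, strong ones included, and it affects all four European lineages of 2015–2016. That could remove most pigs from your severity analysis.

Mismatch is the probable cause, but it has not been separated from possible effects of cycling or primer tails. Degraded RNA and general inhibition are unlikely, because a longer neuraminidase fragment usually amplifies from the failed swabs.

You need not settle the cause to use the remedy. The pan-HA-SIV pool, with a pair for each lineage, gets back about two thirds of the lost samples when run with its own programme. Set up 25 µL one-step SuperScript III/Platinum Taq reactions with 5 pmol per primer. Use 48°C for 30 min, 94°C for 2 min, 45 cycles of 94°C/30 s, 55°C/30 s and 68°C/40 s, and lastly 68°C for 2 min.

Swabs over matrix Cq 30 generally still fail, and dropping them could skew your comparison. Type everything by lineage-specific multiplex RT-qPCR first, and do your sequencing with the pool.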